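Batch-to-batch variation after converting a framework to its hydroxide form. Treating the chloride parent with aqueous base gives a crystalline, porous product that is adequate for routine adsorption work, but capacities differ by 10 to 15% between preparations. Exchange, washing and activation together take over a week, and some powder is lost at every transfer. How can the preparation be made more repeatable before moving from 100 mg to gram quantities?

My best bet is that the exchange stops at a different point each time. Measure the chlorine to metal ratio in your best and worst batches by XRF or EDS, then compare their IR spectra, TGA traces and powder patterns.

1. Leftover chloride indicates incomplete exchange. Fix the base concentration, temperature and liquid to solid ratio, shake continuously, and refresh the base until chloride levels off. Use one pooled parent batch to keep particle size consistent.

2. Alkali metal or carbonate bands point to poor washing or CO2 uptake. Use fresh base under nitrogen, and wash with degassed water to a constant, low conductivity.

3. Extra low temperature mass loss suggests uneven activation. Exchange into methanol, use the same heating ramp, degas to a set outgassing rate, and weigh afterward.

4. Broader peaks or metal oxide or hydroxide suggest base damage, so shorten the exposure or dilute the base. With Co2Cl2(bbta), KOH can form nonporous Co(OH)2, so try three 24 hour soaks in the weaker base 1 M aqueous ammonia (1 mL per mg, room temperature). Results vary and ammonia can leach metals, so check a small portion's pattern and uptake first.

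Do everything up to drying in one tared polypropylene centrifuge bottle, which avoids most transfer losses. Several short soaks with measured endpoints may also save days.

Run three 100 mg batches, measuring one twice to establish analyzer scatter. If they agree within about 5%, move to 500 mg and then grams at the same ratios. If variation persists, blend batches before activation and characterize that single lot.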